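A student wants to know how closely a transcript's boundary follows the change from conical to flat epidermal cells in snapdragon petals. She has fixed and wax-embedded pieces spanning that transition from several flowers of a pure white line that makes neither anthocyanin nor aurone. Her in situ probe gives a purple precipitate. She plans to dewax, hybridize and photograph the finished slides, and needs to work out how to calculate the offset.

The measurement follows from what makes each boundary visible, and when.

1. Number the epidermal cells along a section, starting on the conical side. Let R be the last conical cell and E the cell at the edge of expression. The desired offset is d = E − R.

2. E becomes visible when the detection reaction deposits precipitate where the probe has bound. It must therefore be read after hybridization.

3. Ask whether R can still be read then. Had R been a magenta or yellow boundary, it could have survived embedding only to vanish during dewaxing and later treatments. She would then need a photograph of the section in wax, aligned by anatomical landmarks with the final image.

4. Her flowers make neither pigment, and R is defined by cell walls, which remain after processing. Both E and R are present on the finished slide. An earlier photograph would rescue no missing reference, so her plan is right.

5. She should cut across the transition, perpendicular to the petal surface, since glancing cuts disguise cell shape. She then mounts, dries, dewaxes and hybridizes as usual, including a sense probe on neighbouring sections to assess background.

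6. She photographs each developed section and marks R by a fixed shape criterion and E by a fixed staining criterion. Moving the starting point of the count by k cells gives (E + k) − (R + k) = d. The origin cancels, and because both marks share one image, there is no alignment error to estimate.

7. Finally, she averages d within each flower and compares flowers, since sections from one flower are not independent replicates. A positive value puts the expression edge among the flat cells, and a negative value puts it among the conical cells. Where either transition is gradual, she reports its width and treats smaller offsets as unresolved.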